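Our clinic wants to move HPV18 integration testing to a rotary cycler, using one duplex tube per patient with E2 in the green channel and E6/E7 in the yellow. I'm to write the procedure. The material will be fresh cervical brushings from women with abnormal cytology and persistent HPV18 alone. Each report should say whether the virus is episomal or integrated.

Sharing a tube won't let E2 reveal a break elsewhere. E2 alone misses about a quarter of integrations, mostly because the virus breaks outside it. I need 1–2 kb amplicons spanning E1, E2, E4/E5, L2 and L1, each divided by E6/E7, with any ratio below 0.9 counting as integration. That brings misses under a tenth at nearly the same specificity, though about a quarter still escape at high load. Long products might compete in duplex, so I'll specify six separate tubes and flag negatives above roughly 40 copies per cell.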